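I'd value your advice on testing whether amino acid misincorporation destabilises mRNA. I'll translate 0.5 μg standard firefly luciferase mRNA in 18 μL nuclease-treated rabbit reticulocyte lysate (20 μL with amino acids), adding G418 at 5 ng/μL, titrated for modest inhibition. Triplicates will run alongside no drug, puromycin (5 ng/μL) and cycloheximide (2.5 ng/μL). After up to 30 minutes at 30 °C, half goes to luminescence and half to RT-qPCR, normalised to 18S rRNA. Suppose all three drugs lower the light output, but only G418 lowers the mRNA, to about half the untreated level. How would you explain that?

Let's start with what the controls buy us. Cycloheximide slows elongation and puromycin releases chains early, yet neither lowers the mRNA. So reduced output alone doesn't explain the loss, and we look to G418's distinctive action, making ribosomes accept the wrong tRNA.

That includes reading through stop codons, so could this be non-stop decay? That pathway was defined in intact cells, using messages without a stop, and it relies on ribosomes reaching the poly(A) tail or the 3′ end. We have a normally terminated message in a lysate with limited decay activity. Our dose is roughly 10 μM, where we'd expect some readthrough, but in a minority of terminations. The ribosome must also pass any further in-frame stops, and each message is translated only a few times in 30 minutes. Losing half that way is a stretch, whereas miscoding gets about 550 opportunities per pass.

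Could the measurement mislead us? Translation assays don't usually depend on RNA recovery, but ours does. Still, 18S is abundant and stable here, and would have to double to fake the result. Extraction and dilution should leave too little G418 to impair RT-qPCR.

Our likeliest explanation is therefore that error-prone decoding destabilises the message, plausibly through stalled ribosomes and cleavage, which supports your hypothesis. The light falls through some combination of inhibition, faulty enzyme and less template. We haven't separated the wrong amino acid itself from the disturbed decoding that inserts it. To tighten the case, we'd check that blocking translation abolishes the G418 effect and that extra in-frame stops don't.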